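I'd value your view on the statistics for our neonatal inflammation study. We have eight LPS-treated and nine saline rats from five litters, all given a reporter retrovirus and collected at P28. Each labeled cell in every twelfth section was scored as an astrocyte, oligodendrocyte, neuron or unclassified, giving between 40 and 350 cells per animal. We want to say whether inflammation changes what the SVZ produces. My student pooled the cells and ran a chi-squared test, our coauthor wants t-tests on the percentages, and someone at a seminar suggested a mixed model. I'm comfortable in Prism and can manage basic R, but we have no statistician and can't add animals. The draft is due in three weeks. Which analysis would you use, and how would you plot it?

I'd use the mixed model, because it treats rats as the replicates and handles litters and unequal counts. Pooled chi-squared overstates significance.

1. With one row per rat, fit each cell type in lme4: `glmer(cbind(astro, total - astro) ~ treatment + (1|litter) + (1|rat), family = binomial, data = d)`. Zero estimated litter variance is fine.
2. Report odds ratios with confidence intervals, Holm-correct the three cell type tests, and check that unclassified fractions are similar.
3. In Prism, plot each rat's percentage, colored by litter, with one panel per cell type. Plot counts and labeled totals too, since if one group has fewer labeled cells, a larger astrocyte share needn't mean more astrocytes.

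Your coauthor's t-tests make a reasonable cross-check if treatments were mixed within litters. If whole litters shared a treatment, you effectively have five replicates, so call the result exploratory.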